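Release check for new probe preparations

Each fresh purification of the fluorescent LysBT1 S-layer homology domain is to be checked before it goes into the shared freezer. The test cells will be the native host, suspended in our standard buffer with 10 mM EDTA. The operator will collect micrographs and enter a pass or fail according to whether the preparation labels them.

1. Check the name on the culture. The native host labels whether or not EDTA is present, so one treated sample answers this question. An untreated partner is needed when exploring other strains, since E. coli BL21(DE3) and Geobacillus stearothermophilus lose their labeling in 10 mM EDTA.

2. Harvest the host in exponential phase and wash it. This removes medium and keeps the cells comparable between checks.

3. Incubate with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, plus 10 mM EDTA, for one hour at 37°C. The standard buffer will not conceal a good preparation. If anything, host labeling appears stronger in it.

4. Treat a second tube identically, using the tag alone. This shows how much fluorescence arises without the binding domain.

5. Wash twice to clear free protein, then image intact cells with matching exposures so that the comparison is fair.

6. Pass the preparation if its cells are clearly labeled and the control cells are dark, and release it on that result.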